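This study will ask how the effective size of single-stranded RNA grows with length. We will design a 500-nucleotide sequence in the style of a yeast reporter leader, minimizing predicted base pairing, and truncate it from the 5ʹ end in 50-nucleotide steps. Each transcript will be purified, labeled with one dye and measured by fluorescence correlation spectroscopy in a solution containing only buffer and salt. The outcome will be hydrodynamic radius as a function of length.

The measurement solution contains no ribosomes or initiation factors, so these RNAs are never translated. That determines which design rules apply. When translation is the outcome, in budding yeast reporters, lengthening a predicted unstructured leader from 50 to 500 nucleotides reduces it about twofold or about eightfold depending on design. Such work calls for excluding repressive cytosine-rich motifs, fixing the cap end and comparing an independent leader of equal length. Whether the extra loss comes from motifs or from altered ribosome recruitment at the cap, it requires translation and cannot enter this measurement.

We will therefore retain the truncation series, with predicted folding minimized as usual. For each transcript, we will fit the autocorrelation curve, obtain a diffusion coefficient using a dye-calibrated observation volume, and calculate the radius as R = kT/(6πηD). Here k is Boltzmann's constant, T is absolute temperature, η is viscosity and D is the diffusion coefficient. We will regress log radius on log length and report the slope with its confidence interval.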